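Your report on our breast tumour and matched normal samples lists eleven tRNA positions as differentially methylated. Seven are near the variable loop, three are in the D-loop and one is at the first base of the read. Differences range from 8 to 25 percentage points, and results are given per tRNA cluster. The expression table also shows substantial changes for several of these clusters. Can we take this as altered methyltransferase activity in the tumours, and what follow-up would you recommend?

Not yet. The seven variable loop sites are the best candidates, particularly any at C48 to C50, which NSUN2 methylates. However, shifts in the abundance of differently methylated tRNAs within a cluster could produce the same result. The D-loop calls more likely reflect incomplete conversion, misalignment or, at positions 20, 20a and 20b, a modified U (probably acp3U) that TGIRT can read as C. The first-base call is probably an end artefact.

I'd first reanalyse the reads with ends masked and poorly converted reads removed, separating individual tRNAs where possible and testing patients as pairs. Where a cluster mixes C and T genes at a D-loop site, keep the call only if it holds in reads assigned to C genes by other positions. Differences that persist within a single tRNA deserve targeted bisulfite sequencing in independent pairs, alongside NSUN2 protein measurement and a tumour content check.

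If those agree, test activity directly with tissue extracts on an unmethylated tRNA transcript. NSUN2 knockdown and rescue in a breast cell line would establish which sites depend on it.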